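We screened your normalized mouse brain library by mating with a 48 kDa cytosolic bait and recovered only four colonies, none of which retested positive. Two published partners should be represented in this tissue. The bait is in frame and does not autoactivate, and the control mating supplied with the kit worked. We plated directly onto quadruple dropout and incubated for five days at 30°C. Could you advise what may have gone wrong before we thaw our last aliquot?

The likeliest problems are too few diploids screened and selection that was too stringent. Four colonies that fail retesting are background, and the kit control is a very strong pair that succeeds even when mating is poor. Please keep the last aliquot frozen until you have made the following checks.

If you plated dilutions on −Leu/−Trp, calculate the total diploids. You want at least a million, preferably several million, and a mating efficiency above about 2%. If you have no counts, do a trial mating of your bait with the empty prey strain, alongside the kit bait. Poor mating or slow growth with yours suggests toxicity, which a lower-expression vector can relieve.

Going directly onto quadruple dropout can lose weak or moderate interactions. Clone the two published partners as prey, mate them with your bait, and spot diploids on −Leu/−Trp, triple dropout lacking histidine, and quadruple dropout, with empty-vector controls. Growth on triple but not quadruple dropout points to stringency. Growth on both points to coverage or library representation, which you can check by PCR on any leftover library material.

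If neither partner works, suspect the bait, since being in frame does not guarantee expression or folding. Blot a TCA or NaOH/SDS extract, expecting roughly 70 kDa for a Gal4 DNA-binding domain fusion. Then try the opposite fusion orientation or individual domains. Check also whether the published interactions need a modification that yeast may not supply, in which case affinity purification from mammalian cells is a better route.

For the repeat, combine the aliquot with a fresh, concentrated bait culture in 50 ml of 2× YPDA in a 2 litre flask. Shake at 30 to 50 rpm at 30°C for 20 to 24 hours, and check for zygotes before harvesting. Plate dilutions for library titre and diploid counts, and spread the rest on triple dropout with the minimum 3-AT that suppresses background. Pick colonies for up to eight days, then restreak on quadruple dropout.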